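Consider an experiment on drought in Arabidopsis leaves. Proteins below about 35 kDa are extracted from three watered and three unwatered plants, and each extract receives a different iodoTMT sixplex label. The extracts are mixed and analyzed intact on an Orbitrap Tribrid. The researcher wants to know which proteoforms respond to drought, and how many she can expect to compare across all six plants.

The usual choice is one stepped HCD scan at 30/40/50% normalized energy, on the assumption that anything identified is also quantified. That nearly holds for peptides, but fails for intact proteins, as the origin of the signals shows.

1. The tag attaches to cysteine. Of N identified proteoforms, only a fraction f can produce their own reporters. Short proteoforms often lack cysteine, so f may be below half.

2. Identification requires backbone cleavage that leaves informative fragments, which happens at moderate energy.

3. Quantification requires cleavage within the tag, often enough for all six reporters to be detected. In an intact protein, this takes much more energy. Call the fraction of cysteine-containing identifications that achieve it c. The number quantified is then Q = N × f × c.

4. Stepped HCD serves N well but leaves c near a quarter. The surviving ratios can be accurate, so inspecting them does not reveal the loss.

5. Since the two jobs need different energies, give each its own scan of the same precursor. Use CID at 25% for sequence and HCD at 80% for reporters.

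6. The extra scan takes time, and N falls to roughly 0.7 of its former value, while c rises to about 0.6. Q therefore changes by 0.7 × 0.6 / 0.25, approaching twofold, although many labeled proteoforms still lack channels.

7. Repeated scans of a proteoform sample the same ratios. Sum their reporters, including those from unidentified scans, when deconvolved precursor masses match within 10 ppm and 30 seconds.

8. Neighboring ions contribute reporters too. Limit this with a 2 m/z window and stepped FAIMS voltages, and accept only cysteine-containing proteoforms with six channels.

The values of c derive mostly from bacterial material on one instrument, and the energies are starting points. Count N, f and c in a pilot leaf sample before relying on Q.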